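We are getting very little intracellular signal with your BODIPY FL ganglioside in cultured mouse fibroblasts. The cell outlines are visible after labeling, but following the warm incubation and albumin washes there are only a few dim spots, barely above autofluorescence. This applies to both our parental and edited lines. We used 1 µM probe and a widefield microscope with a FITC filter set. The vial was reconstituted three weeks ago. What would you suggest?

Most likely, too little probe is internalized before the albumin strips it from the surface.

1. Label with 2 to 5 µM probe, complexed with equimolar defatted BSA, in serum-free buffer for 30 minutes at 4 to 10 °C.
2. Rinse, then warm for 5 and 30 minutes with buffer already at 37 °C.
3. Do the albumin washes ice-cold, because warm washes also remove recycling probe.
4. Image live in phenol red-free buffer with a high-NA objective, focusing in brightfield to limit bleaching. Your FITC filters are suitable.

Include a warmed dish without albumin washes. Clear puncta there implicate the washes, while outlines alone suggest poor uptake, which fluorescent transferrin can help check. If initial labeling is also weak, try a fresh vial, especially if yours was stored in aqueous buffer.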